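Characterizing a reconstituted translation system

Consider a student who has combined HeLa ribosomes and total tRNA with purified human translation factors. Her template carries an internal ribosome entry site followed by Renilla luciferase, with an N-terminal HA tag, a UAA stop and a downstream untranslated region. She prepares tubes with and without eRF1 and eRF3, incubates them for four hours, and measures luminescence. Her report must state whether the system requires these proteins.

A report based on luminescence could wrongly declare the factors dispensable. Activity can remain almost intact, apparently because ribosomes eventually read through UAA and produce longer, functional luciferase.

The student should examine product length on an anti-HA blot. She predicts the added mass at 0.11 kDa per codon to the next in-frame stop or transcript end, then searches the whole omission lane for larger species. Persistence after RNase A treatment supports extension over attached tRNA. Because laboratories report mixed outcomes, this pattern must be checked in each new system.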